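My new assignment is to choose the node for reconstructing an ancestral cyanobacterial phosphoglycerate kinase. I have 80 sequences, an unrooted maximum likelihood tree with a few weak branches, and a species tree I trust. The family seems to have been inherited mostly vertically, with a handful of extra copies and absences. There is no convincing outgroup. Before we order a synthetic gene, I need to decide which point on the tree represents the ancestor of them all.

The root decides which protein we make. With few events and a trustworthy species tree, I should use parsimonious reconciliation, taking the root with the cheapest history. I'll set loss/duplication/transfer costs to 1/2/5, because the default 1/2/3 gives less accurate roots in simulated prokaryotic families.

The weak branches don't change my choice. When simulated events are few, tuned reconciliation beats minimal ancestor deviation (MAD), the search for the most clocklike root, even on error-rich trees. Evidence of moderate or heavy transfer would send me to MAD, since my tree is reconstructed. Heavy transfer drags reconciliation roots toward the tips even at the higher cost.

Is this sure to give me the true ancestor? No. I can rely on the higher cost bringing roots closer on average in simulation, including with tree error. Reconciliation's lead over MAD isn't established for real families, and neither method guarantees the exact branch on a reconstructed tree. It is still the best-supported choice for this family, so I'll reconstruct the sequence at the 1/2/5 root.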